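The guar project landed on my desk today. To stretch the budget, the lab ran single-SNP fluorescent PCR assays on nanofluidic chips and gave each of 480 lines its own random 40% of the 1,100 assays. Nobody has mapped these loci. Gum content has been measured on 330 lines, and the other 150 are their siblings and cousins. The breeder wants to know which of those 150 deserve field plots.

These blanks were planned, but the result resembles shallow sequencing: unordered markers, each about 60% missing. Without a map, I cannot use ordinary haplotype imputation.

My instinct is to hide some calls, try recovering them, and use column averages if nothing does much better. That would test the wrong thing. Predicting gum content draws on relationships estimated over all markers, so signals too faint to restore one call may still add up. Averages, meanwhile, make every line look more ordinary than it is. Multivariate imputation tends to help prediction most at just the sparsity where its recovery scores are worst.

This is my order of work.

1. I will keep assays with up to roughly 70% blanks and stack all 480 lines, leaving gum content out.
2. I will initialize blanks with marker means and sort markers from most to least complete.
3. For each marker, I will train a random forest regression of 100 trees on its observed calls, with the other markers as predictors, and overwrite its blanks with fractional predictions.
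4. After every sweep, I will compute sum((new − old)²)/sum(new²). The first increase sends me back to the previous matrix. Otherwise I finish at ten sweeps. Expectation maximization is my fallback if this is too slow.
5. I will cross-validate ridge regression for gum content on this matrix and a mean-filled one, reusing the same repeated splits. I will also compare within families, since family differences can flatter pooled accuracy, and test any stricter marker filter on those splits.
6. I will rank the 150 using whichever matrix predicts better.

Step 5 makes the decision, even if median masked-call R² is about zero. Support for this approach comes mainly from cereals, so guar may gain little, and that comparison will tell me.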